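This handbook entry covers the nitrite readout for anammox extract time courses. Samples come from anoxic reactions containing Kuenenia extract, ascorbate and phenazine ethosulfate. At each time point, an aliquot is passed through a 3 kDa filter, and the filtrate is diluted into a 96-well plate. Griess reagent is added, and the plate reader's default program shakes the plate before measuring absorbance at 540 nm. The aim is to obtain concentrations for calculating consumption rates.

Use the default program, including its shaking step.

1. Mix the plate as usual, because uneven reagent distribution makes readings scatter. Agitation has been linked to lower rates when active anammox extract is incubating, but these wells contain filtrate from which the enzymes have been removed.
2. Treat standards identically and prepare them in equally diluted reaction mixture, since ascorbate and the mediator can affect the color.
3. Read every well after the same development time so that values are comparable. Enzymatic consumption ended at filtration, so mixing cannot alter the rate being measured.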